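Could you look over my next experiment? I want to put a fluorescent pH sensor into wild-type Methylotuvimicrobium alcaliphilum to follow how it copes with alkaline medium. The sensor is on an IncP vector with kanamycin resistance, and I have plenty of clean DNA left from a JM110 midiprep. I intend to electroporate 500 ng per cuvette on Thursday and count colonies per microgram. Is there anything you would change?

Remake the DNA first, in a Dam⁺ Dcm⁺ host such as TOP10. JM110 lacks both methylases, and plasmid without Dcm methylation can give no colonies in this species, however clean it is. The marks may protect against cutting, although that is unproven and the evidence is narrow. You can check by pulsing equal amounts of your old and new preparations. Include a known replicating vector from TOP10 and a no-DNA control, and confirm colonies by PCR. If yields remain poor, consider a recipient cured of its native plasmid, which may hinder IncP vectors even when they arrive by conjugation.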